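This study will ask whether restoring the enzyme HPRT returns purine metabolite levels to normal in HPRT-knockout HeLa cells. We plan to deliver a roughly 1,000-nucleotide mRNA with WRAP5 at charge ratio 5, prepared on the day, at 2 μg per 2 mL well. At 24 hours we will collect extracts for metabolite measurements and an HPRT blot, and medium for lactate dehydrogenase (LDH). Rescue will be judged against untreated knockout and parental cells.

The delivery condition will be settled before any metabolites are compared. In HeLa cells, the proposed fresh dose causes about 20% or more LDH release, which reaches the toxicity threshold. Leaky cells can lose metabolites, so a difference from untreated cells could reflect injury as well as restored enzyme.

The primary analysis will instead use fresh particles at 1 μg, a nontoxic dose. Toxicity will be reported as 100 × (treated − untreated) ÷ (lysed − untreated), with 0.1% Triton for lysis.

If more enzyme is required, we will store mixed 2 μg particles at 4 °C for 30 days. Such particles cause very little leakage and still express, although they have not been shown to improve on the lower dose. We will run them beside fresh 2 μg and fresh 1 μg, using the same stocks, plate and blot. A nontoxic result for fresh 2 μg will make storage unnecessary. Failing that, stored particles will qualify if two batches stay below 20% and yield more HPRT than fresh 1 μg. If neither qualifies, rescue will be assessed at fresh 1 μg.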